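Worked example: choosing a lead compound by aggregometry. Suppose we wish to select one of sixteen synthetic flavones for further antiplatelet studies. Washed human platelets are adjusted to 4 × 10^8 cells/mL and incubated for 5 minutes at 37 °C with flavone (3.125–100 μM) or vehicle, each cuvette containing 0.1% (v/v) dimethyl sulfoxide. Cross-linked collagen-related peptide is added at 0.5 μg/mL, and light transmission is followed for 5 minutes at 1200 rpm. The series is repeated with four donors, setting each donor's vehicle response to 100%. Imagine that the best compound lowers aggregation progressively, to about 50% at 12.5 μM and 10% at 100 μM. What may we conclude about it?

Light transmission aggregometry was developed on platelet-rich plasma, so it is worth checking that your preparation has what the method needs: responsive platelets, fibrinogen to bridge them, and turbidity that falls as they clump. Washed platelets meet these conditions. Collagen-related peptide activates them strongly through glycoprotein VI, they secrete their own fibrinogen, and 4 × 10^8 cells/mL gives ample signal. Flavones absorb mainly in the ultraviolet and violet, so their colour should matter little at the usual red or near-infrared wavelengths.

Without plasma, the cells are more exposed to additives, and you might wonder whether the dimethyl sulfoxide distorts the baseline. It can inhibit platelets, but that generally becomes appreciable at around 0.5–1% or more. You have 0.1% in every cuvette, including the reference, so any small effect is shared and cannot generate a response graded with flavone concentration.

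The flavone itself could precipitate or injure cells at the top of the range. To overturn your result, though, that would have to account for the loss of half the response at only 12.5 μM after five minutes. This is unlikely for a typical flavone, and inhibition of platelet signalling at such concentrations is entirely plausible. A glance at the traces before agonist addition would reveal gross clouding or lysis.

You may conclude that the compound inhibits collagen-related peptide-induced aggregation of washed human platelets in a concentration-dependent manner, with a half-maximal concentration of roughly 12.5 μM and about 90% inhibition at 100 μM. It is a reasonable choice to take forward. That potency applies to this agonist dose and medium, and the experiment does not identify the molecular target. Next, test other agonists for selectivity, confirm membrane integrity, and repeat in platelet-rich plasma, where albumin binding will probably raise the concentration needed.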